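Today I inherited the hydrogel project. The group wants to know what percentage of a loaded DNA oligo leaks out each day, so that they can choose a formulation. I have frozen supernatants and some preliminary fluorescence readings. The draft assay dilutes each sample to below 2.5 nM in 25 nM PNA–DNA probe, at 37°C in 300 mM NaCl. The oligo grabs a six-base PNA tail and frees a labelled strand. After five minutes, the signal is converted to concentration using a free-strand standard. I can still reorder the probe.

That conversion assumes each oligo has freed one strand by the time I read, so I need to think about speed before I calculate any leakage. Five minutes would be enough for an all-DNA probe, which reaches about 10⁶ M⁻¹s⁻¹ with a six-base toehold. Displacing DNA from PNA is far slower, probably in part because the pairs being broken are so strong. I would underestimate release and make every gel look better sealed than it is.

My biggest gain is to reorder with a ten-base toehold. The rate is still climbing at that length, with each base worth up to about twofold, although it only approaches 10⁵ M⁻¹s⁻¹. I can shorten the paired region if it stays stable. I will avoid purine-rich or self-complementary PNA and keep the displaced strand as ordinary D-DNA, since these samples need no nuclease protection.

Next I need the wait. With probe concentration R in large excess, 90% signal takes 2.3/(kR). For 25 nM, I get 15 minutes at 10⁵ M⁻¹s⁻¹ and 51 minutes at a safer 3 × 10⁴ M⁻¹s⁻¹. Even the better probe would show only about half the oligo, at most, after five minutes. Adding probe would help, at the price of more background.

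Those rates come from a narrow set of sequences, and my label could change them, so I will measure mine. I will follow pure oligo every 30 seconds for two hours and fit F(t) = F₀ + A[1 − exp(−k_obs·t)]. Then k is k_obs/R, and a run at 50 nM should give twice the k_obs. A separately annealed oligo–probe mixture will give me the true endpoint, since I could mistake a slow climb for a plateau.

Finally, I will read the supernatants at twice the measured 90% time, when the reaction is about 99% complete. Only then will I convert to concentration, correct for dilution and volume, and divide by the amount loaded.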